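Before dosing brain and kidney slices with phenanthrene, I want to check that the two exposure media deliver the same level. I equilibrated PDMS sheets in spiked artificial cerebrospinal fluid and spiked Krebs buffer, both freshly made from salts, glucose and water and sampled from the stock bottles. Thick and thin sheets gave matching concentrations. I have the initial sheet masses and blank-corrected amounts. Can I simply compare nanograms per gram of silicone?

Silicone in contact with tissue absorbs lipid, which carries extra analyte into the extract. The uptake varies by organ regardless of fat content, so such sheets each need correcting by their own weight gain. Yours touched only fresh solutions of salts and glucose, which have no lipid to give.

Go ahead as planned. Calculate C = A/m from each blank-corrected amount and initial mass, then compare the media against the scatter among sheets. The agreement between thicknesses supports equilibrium, so equal values indicate equal starting chemical activity.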